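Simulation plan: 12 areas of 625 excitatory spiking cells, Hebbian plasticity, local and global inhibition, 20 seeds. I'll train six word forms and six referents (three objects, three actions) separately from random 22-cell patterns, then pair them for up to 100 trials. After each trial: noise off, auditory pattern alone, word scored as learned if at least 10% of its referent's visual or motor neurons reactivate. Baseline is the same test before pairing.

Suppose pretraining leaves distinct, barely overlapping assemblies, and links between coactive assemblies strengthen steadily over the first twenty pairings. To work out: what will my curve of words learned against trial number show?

Let's follow one referent neuron through the experiment. Before pairing, it belongs to a well-connected assembly but receives little input from the word's assembly. With barely any overlap and noise off, the auditory pattern should leave it quiet. During pairing it fires alongside the word cells, and its incoming links strengthen. Eventually the word alone pushes it and a few neighbours over threshold, and their pretrained connections recruit the rest. Steady weight growth thus gives a fairly abrupt success for each word, especially as we need only 10% reactivation, or roughly two or three cells if we count against a 22-cell pattern.

Now, is our neuron still active from pairing when we test it? If reverberation lasted into the scoring window, we could get apparent learning on trial one, which the baseline would not expose. But leak and local and global inhibition should extinguish activity over an ordinary intertrial interval, and with noise off there is little to restart it. We would need immediate testing or a persistently active assembly for this to dominate. Starting each test from rest, with an occasional no-cue probe, settles it.

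Our neuron could also learn during the test itself. Early unsuccessful probes might weaken links, while successful ones add rehearsal. Given that the links strengthen steadily, this should mainly shift the timing, and freezing plasticity during probes removes it.

We should see a curve starting at or near zero, rising steeply over the early pairings and levelling off at or near six words. Each seed will give a staircase, and averaging the twenty seeds will smooth it into a saturating, possibly S-shaped curve. Most of the rise should fall within the first twenty pairings, and it may finish well before the weights stop growing. The exact onset depends on learning rate and firing threshold.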